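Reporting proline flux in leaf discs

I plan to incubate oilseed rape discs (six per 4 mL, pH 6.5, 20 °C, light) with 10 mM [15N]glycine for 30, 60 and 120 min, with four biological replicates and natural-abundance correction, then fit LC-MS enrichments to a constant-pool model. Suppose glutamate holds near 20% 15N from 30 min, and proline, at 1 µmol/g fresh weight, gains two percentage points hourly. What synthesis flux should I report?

Let's start with where proline gets its nitrogen. It comes from glutamate, so we compare it with glutamate's 20% enrichment, whatever the enrichment of the glycine. Proline gains 0.02 × 1 = 0.02 µmol of 15N per gram hourly, and only one new molecule in five is labelled.

Could the glycine load spoil this by shifting pools? Glycine and serine will probably swell, but neither enters our calculation. Proline enrichment rises at synthesis divided by pool size, multiplied by the enrichment gap between glutamate and proline. That holds even if the pool changes, because removal takes labelled and unlabelled molecules alike. A 10% drift in proline content would give us roughly a 10% error, and even synthesis with no removal would add only about that much hourly. Feeding could alter the true rate, so we state the conditions.

We also assume that extracted glutamate represents the glutamate used to make proline, and any mismatch would not cancel in the ratio. To halve our answer, the true precursor would need to be 40% labelled, with much of the remainder isolated from it. The early, stable plateau and glutamate's rapid exchange make a smaller bias more likely.

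So we divide 0.02 by 0.20 and report about 0.1 µmol proline per gram fresh weight per hour. Fitting from 30 minutes onwards should give roughly 0.11, because the enrichment gap narrows slightly. We describe it as gross synthesis in illuminated, glycine-fed discs, based on bulk glutamate enrichment.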